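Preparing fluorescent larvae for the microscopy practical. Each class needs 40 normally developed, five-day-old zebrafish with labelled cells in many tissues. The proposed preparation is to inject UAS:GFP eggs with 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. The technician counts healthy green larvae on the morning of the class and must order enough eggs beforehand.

1. Substitute QF-VPR and QUAS:GFP eggs. Under these conditions, Gal4's DNA-binding domain makes the driver lethal to virtually all embryos, while the QF version usually leaves most alive.
2. Rehearse with several doses up to 15 pg, including transposase, and score on day five. Tolerance may differ between facilities.
3. Order 40 divided by the proportion of injected eggs that finish healthy and green, plus extras for clutch variation.
4. If hardly any qualify, revise the driver or its expression. A bigger order cannot rescue a yield near zero.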